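To learn whether an enzyme prefers its pectin methylated, biochemists time it on products with different degrees of methylation. Those products vary in chain length too, and short chains often go faster, although the link is only a correlation. An apparent taste for methyl groups may be a taste for fragments.

Brain imagers estimate dopamine transporter binding by scaling scans to a template and averaging a fixed number of the brightest voxels. Scaling leaves small-headed people with an oversized striatum, so only its bright core is sampled and binding reads high. In both cases, size can slip into a number meant to report something else.

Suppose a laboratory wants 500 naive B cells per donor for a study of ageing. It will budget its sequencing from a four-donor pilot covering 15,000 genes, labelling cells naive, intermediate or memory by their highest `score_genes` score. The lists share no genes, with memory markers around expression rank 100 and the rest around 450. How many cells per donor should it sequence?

The budget rests on a contest between lists of unequal abundance, and an inequality that leaks into scores can choose the winner. Like the fixed voxel count, the software's 25 control bins fit extreme cases badly. Within the broad top bin, markers near rank 100 outstrip their controls, while those near 450 fall short. These offsets can sweep related states under the memory label, however distinct the lists. Naive cells would seem scarce, and the laboratory would buy far too much sequencing.

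Label the pilot with Adjusted Neighborhood Scoring, the better default. Pool its cells, sort genes by mean log-normalized expression, and omit markers in the top 50. Subtract from each marker the best-matching run of 100 genes outside its list, average the differences, and take each cell's highest score. Then divide 500 by the lowest donor's naive fraction for a starting budget.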